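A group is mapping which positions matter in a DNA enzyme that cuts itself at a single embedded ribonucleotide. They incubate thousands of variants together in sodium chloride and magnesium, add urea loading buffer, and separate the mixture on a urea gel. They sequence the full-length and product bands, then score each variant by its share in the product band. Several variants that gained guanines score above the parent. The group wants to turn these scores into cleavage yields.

Repeat the separation with samples that are chelated, desalted, heated and loaded immediately, and confirm strand scission before calling any score a yield. The reason follows from how molecules reach the lower band.

Let c be the fraction of a variant that cleaves, and f the fraction of its intact strands that migrate at the product position. The score is then

S = c + (1 − c)f.

Reading S as c assumes that f is zero. However, cations carried into the loading buffer let some guanine-rich strands form compact structures, probably quadruplexes, even in 7 M urea. These survive the gel and run too fast. A dead variant therefore scores S = f, which can be large. Because f depends on sequence, subtracting one shared background cannot correct it. Each step of the workup instead pushes f toward zero.

1. Quench with a twofold excess of EDTA over magnesium. This also limits RNA hydrolysis during heating.
2. Ethanol-precipitate and wash with 70% ethanol, since EDTA leaves sodium free to support folding.
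3. Dissolve in 7 M urea with EDTA and no added salt. Potassium, ammonium and lithium support folding too.
4. With the gel ready, heat at 90 °C for five minutes and load at once. With salt present, folds return within minutes of cooling, and a warm gel may not melt them.

Next, test the top variants individually. Place different labels on either side of the cleavage site: scission separates them, whereas folding keeps both in the fast band. Elute that band, heat it without salt, and rerun it immediately beside size markers. Anything returning to full length was intact. Finally, put an all-DNA version through the original workup, where a fast band cannot reflect RNA cleavage.

How often folding misleads is unknown, and real catalysts can be guanine-rich, so let these tests decide.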